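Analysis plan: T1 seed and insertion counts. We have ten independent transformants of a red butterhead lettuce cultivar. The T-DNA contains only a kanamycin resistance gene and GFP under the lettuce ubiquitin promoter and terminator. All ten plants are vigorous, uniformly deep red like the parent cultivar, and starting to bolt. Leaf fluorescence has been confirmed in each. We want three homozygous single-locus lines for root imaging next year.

Seed will be produced by ordinary selfing. Deep red color would change that decision if it came from strong expression of the RUBY betalain reporter. Such lettuce can look healthy yet set only about 0–50 selfed seeds, apparently through male sterility, and needs wild-type pollen from the first flower. Our construct contains no RUBY, and the red is the cultivar's own pigment. Sharing the ubiquitin promoter is no reason to expect infertility, so no crosses are scheduled.

1. We will bag each plant before flowering and collect seed as the heads ripen, about two weeks after they open. We will budget for the usual thousand or so seeds per plant and record the filled seed at cleaning.

2. We will germinate about 100 seeds per line without selection and score root fluorescence against untransformed seedlings.

3. With k unlinked insertions, the expected fluorescent fraction is 1 − (1/4)^k, which is 3/4 for one locus and 15/16 for two. For each ratio we will sum (observed − expected)²/expected over the two classes and reject the ratio if the sum exceeds 3.84.

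4. We will advance lines that fit 3:1 and reject 15:1. Where nonfluorescent seedlings are in excess, we will genotype them to distinguish silencing from absence of the transgene.

5. We will self twelve fluorescent T1 plants per chosen line. For a harmless insertion, each has a one-third chance of being homozygous, so the chance of having none is (2/3)^12, or less than 1%.

6. We will score 30 T2 seedlings from each plant and call the parent homozygous if all fluoresce. A hemizygote would pass with probability (3/4)^30, or about 0.02%.

The three independent homozygous lines with the most even root signal will go forward to imaging.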